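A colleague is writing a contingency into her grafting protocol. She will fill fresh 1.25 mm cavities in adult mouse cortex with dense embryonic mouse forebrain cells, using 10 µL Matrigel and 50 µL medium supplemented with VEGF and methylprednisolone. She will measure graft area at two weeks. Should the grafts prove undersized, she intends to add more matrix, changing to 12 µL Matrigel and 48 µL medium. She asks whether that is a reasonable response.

**Review:** It is reasonable. A proposal to add Matrigel deserves a second look in this model when it takes the ratio of Matrigel to medium up to 1:3 or 1:2. Those mixtures commonly leave gaps beside the host tissue and make graft size less dependable.

Her volumes stop short of that range. Ten to fifty is 1:5, and twelve to forty-eight is 1:4. Grafts are larger at 1:4 than at 1:5, so the ordinary response of adding matrix takes her to the recommended starting ratio. She could equally well begin there.

She should change only the ratio, leaving the lot, cell density, supplement concentrations and delivered volume alone. As usual, she should load the suspension cold, fill after bleeding has ceased, top off, and allow it to gel before closing. Because ratio effects are not the same in every lab, she should check the gain by tracing both sets of grafts blind, noting gaps and spread as well as area.

The contingency is approved. If the grafts are small, she should add the Matrigel as written.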